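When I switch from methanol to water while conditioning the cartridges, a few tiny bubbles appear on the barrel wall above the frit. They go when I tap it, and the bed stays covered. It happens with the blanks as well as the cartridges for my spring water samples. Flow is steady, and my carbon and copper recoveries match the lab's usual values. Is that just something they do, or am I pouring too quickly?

That's just something they do, and you aren't pouring too quickly. Methanol and water both contain dissolved air, and the mixture holds less than the two did separately. Mixing also warms them slightly, so the excess comes out as tiny bubbles on the barrel wall. That's why you see it in the blanks too.

Bubbles above the frit don't affect the extraction. Your bed stays covered, the flow is steady and your recoveries are normal, so keep tapping them loose and carry on as you are, leaving a few millimetres of liquid above the frit between additions.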